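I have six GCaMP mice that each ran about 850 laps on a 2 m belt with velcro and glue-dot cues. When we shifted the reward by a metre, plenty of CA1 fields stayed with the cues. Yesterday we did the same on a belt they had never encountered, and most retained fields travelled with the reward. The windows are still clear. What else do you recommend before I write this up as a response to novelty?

Bring yesterday's belt up to 850 laps with a fixed reward, then shift the reward again and compare each mouse with its original baseline. At present, being new and being second are confounded. CA1 can favor the goal in a second environment and retain that preference after equal practice. If the original balance returns, novelty is supported. Otherwise, history is the better reading. Your own retest must decide, since persistence rests on little evidence, and nobody knows why other setups, notably virtual reality, can keep spatial coding with only slightly more goal coding.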